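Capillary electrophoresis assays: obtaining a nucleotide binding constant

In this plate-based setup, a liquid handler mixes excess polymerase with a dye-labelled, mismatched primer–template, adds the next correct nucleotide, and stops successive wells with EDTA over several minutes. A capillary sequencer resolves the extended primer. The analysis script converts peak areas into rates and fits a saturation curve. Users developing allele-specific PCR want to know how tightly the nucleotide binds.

Check what the script calls its midpoint. If the label is Kd, change it to Km. Capillary peaks count product, just as quench-flow gels do, and cannot show when the active site fills. Even a slow reaction with fast nucleotide release can reach half speed at several to ten or so times the net Kd. Acceleration by a second, low-affinity nucleotide is a tentative explanation drawn from one enzyme and mismatch.

To find out whether your system is affected, add a direct readout:

1. Prepare polymerase with a fingers-domain fluorophore and verify its activity and fidelity. Omit the primer dye if it interferes.
2. Using excess dideoxy-terminated DNA, titrate from well under Km. Correct the signal for dilution and inner-filter losses before fitting the net Kd.
3. Measure binding and release by stopped-flow, then repeat the binding series with extendable primer to reveal effects of the block. Match the plate's temperature and free magnesium.
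4. Fit the raw fluorescence and product time courses together. If the constants still disagree, test a nucleotide-activated route and calculate its share of product at your working concentration.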